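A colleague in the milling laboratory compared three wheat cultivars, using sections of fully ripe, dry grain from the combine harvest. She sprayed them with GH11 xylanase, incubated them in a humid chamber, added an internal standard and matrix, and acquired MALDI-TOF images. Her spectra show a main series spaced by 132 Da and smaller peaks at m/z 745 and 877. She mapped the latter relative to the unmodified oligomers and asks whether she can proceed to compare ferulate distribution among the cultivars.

Go ahead with the comparison using the xylanase digests already in hand. This preparation is suitable for mature wheat, and the peaks at 745 and 877 can be read as feruloylated oligomers in the usual way.

That reading becomes unsafe in young grain, where extensive acetylation produces large peaks at 743 and 875. Their M+2 isotopes then cover the weak feruloylated signals, and an acetylxylan esterase has to accompany the xylanase. Every section here comes from fully ripe grain, which does not need that treatment for detection. The spectra agree, being dominated by the plain pentose series. There is also no immature sample whose digestion these sections would need to match, so repeating the work with a second enzyme is unwarranted.

She should define equivalent anatomical regions in each cultivar, use the internal standard to check that response is comparable, and summarize the ratios over several grains per cultivar. The figure legend should call them relative signal ratios, since feruloylated and unmodified oligomers do not ionize equally well.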